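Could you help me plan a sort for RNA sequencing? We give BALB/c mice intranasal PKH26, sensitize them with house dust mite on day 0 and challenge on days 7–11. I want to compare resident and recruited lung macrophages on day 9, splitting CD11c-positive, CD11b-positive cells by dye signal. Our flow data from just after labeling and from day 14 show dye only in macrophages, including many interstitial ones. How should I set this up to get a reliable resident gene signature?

Run a specificity pilot in labeled, allergen-exposed mice during the challenge week before you sequence anything. Dendritic cells can turn PKH26-positive then and be negative again by the endpoint. Your gate admits them, so their transcripts could become part of your resident signature.

1. Use three or four labeled, allergen-exposed mice per harvest, with labeled saline controls. Set autofluorescence thresholds on an allergen-exposed mouse given no dye.

2. Harvest on day 8 and, if possible, day 11 or 12, to span the early macrophage surge and its decline. The peak of uptake is not established, so one negative day is inconclusive. Use the same panel at every harvest, including your sort.

3. Before viewing PKH26, gate alveolar macrophages, interstitial macrophages, monocytes, eosinophils, neutrophils and dendritic cells. Separate dendritic cells using CD64 and MerTK, because they share CD11c, CD11b and MHCII with interstitial macrophages. Negative monocytes and granulocytes cannot rule out transfer.

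4. Report labeled counts and the labeled fraction, which is positive cells divided by all cells in that gate. You need both because dendritic cell numbers can fall as challenges begin.

5. Measure starting efficiency separately in each macrophage compartment. Your interstitial signal does not mean dosing failed, although you should include Siglec-F to check for alveolar contamination. Roughly a fifth of residents may start unlabeled, so your dye-negative sample will not be purely recruited. Against your own baseline, rising numbers with a stable fraction suggest local proliferation, which Ki67 can corroborate. A falling fraction suggests recruitment or dye dilution.

Proceed if non-macrophage populations stay near control levels during the challenges. If dendritic cells turn positive, confirm that your macrophage results survive their stricter exclusion, sort with that gate, and do not assign residency from dye alone. The evidence comes from one model, and engulfment is only the suspected route, so let your pilot establish how much uptake occurs.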